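The pellet from a gentle spin of detergent-free worm homogenate contains membranes and their attached proteins. If a mutation sends more of a protein there, a blot of the cleared liquid suggests that the worms have less of it.

Similarly, long mineral fibres can badly damage mouse lungs while yielding few immune cells in a lung wash, possibly because congested regions hold the cells back. Both readouts risk mistaking what was collected for what was there.

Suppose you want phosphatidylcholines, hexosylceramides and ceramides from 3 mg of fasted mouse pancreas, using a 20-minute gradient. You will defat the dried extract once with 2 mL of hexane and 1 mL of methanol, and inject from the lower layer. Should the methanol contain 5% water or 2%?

This cleanup also leaves material behind, and any target with an affinity for that material will be undercounted. Hexane is your pellet or unwashed tissue, and methanol your cleared liquid. Ceramides partly enter the hexane, so they will look scarce beside phosphatidylcholines.

We recommend 2%, because ceramides happen to be unusually sensitive to water. Against anhydrous methanol, expect about a quarter less signal at 2% and over half less at 5%, for short and long chains alike. The lower amount already removes most triglycerides and cholesteryl esters, and retains your other two classes. Use 2 mL of water per 100 mL of methanol phase, measured accurately, and add deuterated ceramide before extraction to correct for the remaining loss.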